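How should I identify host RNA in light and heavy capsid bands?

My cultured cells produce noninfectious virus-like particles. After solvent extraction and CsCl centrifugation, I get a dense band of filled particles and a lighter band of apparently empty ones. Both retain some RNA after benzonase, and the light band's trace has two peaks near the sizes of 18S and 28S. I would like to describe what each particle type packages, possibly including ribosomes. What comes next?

Accepted answer: Put an equal number of mock-treated cells through the whole purification, and harvest their gradient at both band heights, whether or not you see anything there. Each band needs its own partner because background differs with density.

Cellular RNA can withstand solvent, CsCl and benzonase without any capsid being present. Your two peaks therefore do not demonstrate trapped ribosomes, and nearly empty shells are where this background matters most. Its carrier is uncertain and it has been little studied, so measure it in your own cells.

Aim for three independent pairs, with identical dialysis, digestion and library preparation. For each adequately counted transcript, divide particle counts per million by the matching mock value, and test the difference with edgeR. An eightfold excess at an adjusted p under 0.01 is a sensible opening threshold.

Also run RT-qPCR for rRNA and your hits on equal volumes, because one dominant packaged RNA depresses every other proportion. Before claiming enclosure, disrupt both particle and mock fractions and repeat the digestion. RNA lacking enrichment cannot be distinguished from background, although some could still be captured nonselectively.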